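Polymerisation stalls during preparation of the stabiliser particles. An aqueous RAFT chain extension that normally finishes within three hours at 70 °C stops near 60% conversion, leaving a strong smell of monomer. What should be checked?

Check the radical supply first, particularly oxygen ingress and tired initiator. The quickest test is to add a degassed second portion of initiator, about half the original charge, to the stalled reaction under nitrogen. Measure conversion by NMR after another hour at 70 °C. A restart points to radical starvation and may rescue the batch.

- Air may be leaking in. Replace the septum, check the joints, sparge for 20 to 30 minutes and keep a slight positive nitrogen pressure. Sparge over ice if the monomer is volatile, and sample with a purged syringe.
- The initiator may be old or undercharged. Use a fresh bottle and a freshly made stock solution, typically at a RAFT agent to initiator ratio of 3 to 5. Check its identity too, since VA-044 is spent quickly at 70 °C, whereas ACVA lasts for hours.
- The reaction may just be slow. Measure the internal temperature, since running 5 °C low roughly halves radical production. If the monomer lot is new, remove its inhibitor with a suitable column. Samples every 30 minutes will distinguish a late start from a true plateau.
- Mixing may be inadequate. A separate monomer layer calls for faster stirring, while a gel calls for lower solids.
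- The pH or precursor may have changed. Compare the pH with a successful run, since it affects ionisable blocks and ACVA solubility, and RAFT end groups hydrolyse in hot alkali. Faded colour or leftover precursor in GPC suggests end group loss, although this usually harms control more than conversion.

If extra initiator does nothing, run two small reactions with fresh reagents, comparing the current precursor with a batch that has worked. If only the current one stalls, repurify or remake it.

Before using a rescued batch, check GPC and DLS and dialyse out residual monomer, which can swell the particles and alter their behaviour as stabilisers. At 60% conversion, the second block is also well short of its target length.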